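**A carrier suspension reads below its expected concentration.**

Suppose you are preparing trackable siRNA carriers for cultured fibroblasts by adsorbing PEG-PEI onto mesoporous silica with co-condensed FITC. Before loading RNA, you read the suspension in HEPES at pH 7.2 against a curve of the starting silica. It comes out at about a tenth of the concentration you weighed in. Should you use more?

Do not raise the dose on this reading. Coated particles give roughly 5 to 20 times less light in this buffer, so the starting silica's curve undercounts them.

Measure each formulation's peak emission at 1 mg/ml in 25 mM HEPES, pH 7.2, with 488 nm excitation. For unknown liquid samples, make standards from that formulation's own suspension in the sample medium. Digest samples, standards and blanks overnight in 1 M NaOH, read at 490/520 nm, and divide blank-corrected signal by that curve's slope. Dose this batch by its weighed concentration.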